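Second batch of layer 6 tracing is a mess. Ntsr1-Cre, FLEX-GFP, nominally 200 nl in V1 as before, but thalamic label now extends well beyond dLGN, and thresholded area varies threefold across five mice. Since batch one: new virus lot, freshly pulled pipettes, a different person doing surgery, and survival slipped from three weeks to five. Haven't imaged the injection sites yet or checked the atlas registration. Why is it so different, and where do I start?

My best bet is larger, more variable injections spilling beyond V1. Ntsr1-Cre labels layer 6 corticothalamic cells in neighboring areas too, so spillover recruits other thalamic nuclei. A new surgeon and pipettes could easily change placement, delivered volume and reflux. Higher titer and five weeks' survival could brighten faint projections, but explain a batch shift better than threefold scatter.

Start by imaging the injection sites from both batches at identical, unsaturated settings. Check registration against DAPI landmarks, since a tilted cut can move label across borders. V1 normally projects to LP and the reticular nucleus, so label there may be fine.

Then plot thalamic area against labeled cortical cell count or spread. If the extra label tracks cells outside V1, it's the injections, and I'd exclude those mice by a rule applied to both batches. If sites are confined but uniformly brighter, suspect titer or survival, and compare the lot sheets, including serotype. If the raw images look alike, fix registration and thresholding. Thresholded area is very sensitive to brightness, so report each nucleus's fraction of total background-subtracted thalamic signal.

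Next time, return to three weeks, match titer and verify each pipette's output in oil. Try 50 to 100 nl at 20 to 30 nl/min, waiting ten minutes before withdrawal. Have both surgeons do a dye injection first.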